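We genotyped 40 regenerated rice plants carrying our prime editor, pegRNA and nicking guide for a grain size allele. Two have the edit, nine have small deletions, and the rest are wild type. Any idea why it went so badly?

My best bet is the nicking guide. Nicking both strands can create a double-strand break, which rice readily repairs into small deletions, especially when the pegRNA writes inefficiently. Still, two in 40 is fairly ordinary for rice.

Align the deletions to see what to change:

- If they span the nicks or cluster at the second, drop that guide or use a PE3b guide that recognises only the edited sequence.
- If they sit at the pegRNA nick, try another template length and an epegRNA.
- If they look like ordinary Cas9 cuts at either site, sequence the construct to confirm H840A.

You may already have what you need, though. Check both alleles in the two edited plants, self them, and select transgene-free T1 homozygotes. Sow extra seed, since regenerants can be chimeric.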